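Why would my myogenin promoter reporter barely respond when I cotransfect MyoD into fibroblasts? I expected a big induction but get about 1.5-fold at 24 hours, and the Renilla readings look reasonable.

The likeliest reason is that the cells are still in growth conditions, where serum and Id proteins restrain MyoD. Myogenin also needs MEF2 and other partners, so 24 hours is early. Transfect at 70 to 80% confluence, switch to DMEM with 2% horse serum the next day, and read 24 and 48 hours later.

Next, you may have too little working MyoD, since Renilla only shows that DNA got in. Stain for nuclear MyoD and try 25, 75 and 200 ng per well of a 24-well plate, with 200 ng of reporter and empty vector to equalize DNA.

Check the raw counts too. If MyoD raises Renilla, the ratio hides induction, so try normalizing to protein. If firefly is already high without MyoD, compare it with the promoterless backbone and use less reporter.

Finally, fibroblast lines differ in how well they convert. C3H10T1/2 is the standard, and NIH 3T3 usually works.

One plate should sort this out. Run your reporter beside a multimerized E-box reporter such as 4RTK, with and without MyoD, in both media. If neither responds, suspect the MyoD plasmid or the cells. If only 4RTK does, confirm that your fragment includes the proximal E-box, MEF2 and MEF3 sites, then test it in differentiating C2C12 cells, where it should come on strongly.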